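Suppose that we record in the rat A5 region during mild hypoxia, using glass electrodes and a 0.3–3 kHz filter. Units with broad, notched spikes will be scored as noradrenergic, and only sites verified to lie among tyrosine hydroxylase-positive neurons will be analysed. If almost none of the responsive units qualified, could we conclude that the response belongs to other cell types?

A misplaced electrode is the obvious worry, but the histological requirement covers that. What remains is a pass-or-fail gate whose rejects go unexamined. Such gates can remove a whole class of inconspicuous but real cases. In ultrasound vessel mapping, keeping only the brightest microbubble echoes can erase a faint vascular layer, probably because clutter displaces dim bubbles.

Smooth noradrenergic spikes could vanish likewise, leaving their responses attributed to other cells. In nearby A7, putative noradrenergic spikes often lack notches and overlap others in width, which is reason to withhold the conclusion in A5.

Look instead for a disproportionately late trough. Divide each averaged spike's onset-to-trough time (D3) by its onset-to-zero-crossing time (D2). Ratios above about 1.7 mark candidates in A7. For A5, seek a gap in the ratios while blind to the responses, then label responsive, unnotched cells juxtacellularly to establish their transmitter.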